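"The gene has switched off" is the tempting reading when RNA probes stop labeling the maturing nitrogen-fixing cells of a cyanobacterium. Yet older cells label again. Their newly built envelope probably shuts probes out for a while, then loosens with age.

Similarly, treating intact bacteria with the wall-digesting enzyme lysozyme can leave a protein preparation full of wall-binding contaminants. Inaccessible scraps of wall probably survive and hold them together, so digestion is better done after the cells are broken. Both methods depend on contact that is easily taken for granted.

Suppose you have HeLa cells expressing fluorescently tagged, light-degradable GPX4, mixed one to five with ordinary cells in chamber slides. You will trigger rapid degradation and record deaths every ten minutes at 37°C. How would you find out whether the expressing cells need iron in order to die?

This job also sends a reagent toward an enclosed target, where a lack of effect may only mean that the two never met.

| Agent | Likely obstacle | Possible false conclusion |
|---|---|---|
| RNA probe | New envelope | The RNA is gone |
| Lysozyme | Intact cell envelope | Digestion cannot remove the contaminants |
| Iron chelator | Plasma membrane | Death needs no iron |

Breaking these cells open would destroy the survival assay, so the chelator must enter unaided. The standard one, deferoxamine, does so poorly. It can block spread while leaving triggered cells to die, probably through internal iron, and hours of pretreatment need not help. Evidence from different labs is mixed, so compare chelators yourself.

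Dilute 100 mM 2,2′-bipyridyl, which is membrane-permeable, from DMSO to 100 µM. Add it 30–60 minutes before illumination, alongside separate 0.1% DMSO and 100 µM deferoxamine wells. Mark expressing cells before their tag disappears, and base your answer on their survival in bipyridyl.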